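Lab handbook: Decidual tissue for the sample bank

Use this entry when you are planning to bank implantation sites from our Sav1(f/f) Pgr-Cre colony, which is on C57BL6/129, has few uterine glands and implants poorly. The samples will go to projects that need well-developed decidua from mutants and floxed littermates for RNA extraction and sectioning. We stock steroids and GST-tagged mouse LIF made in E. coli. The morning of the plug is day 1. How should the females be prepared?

Use induced diapause. These mutants approach receptivity about a day late, so the customary day 4 LIF injection fails. Day 5 LIF restores attachment but leaves decidualization impaired.

1. Put both genotypes through every step, because diapause brings mutant site numbers and decidual markers to the level of identically treated controls.
2. Remove both ovaries on the morning of day 4, so that ovarian estrogen cannot trigger implantation.
3. Give 2 mg progesterone in sesame oil subcutaneously each day, from day 5 through the day before collection, to maintain the pregnancy.
4. On day 9, trigger attachment with 25 ng estradiol-17β in sesame oil subcutaneously and 50 µg LIF intraperitoneally.
5. On day 10, reveal sites in one cohort with 100 µL of 1% Chicago Blue in saline intravenously, to score attachment.
6. Collect the remaining cohorts on days 11 and 13 and measure Bmp2 and Wnt4, since site counts alone do not show decidual quality. Bank each mutant sample alongside a control from the same day.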